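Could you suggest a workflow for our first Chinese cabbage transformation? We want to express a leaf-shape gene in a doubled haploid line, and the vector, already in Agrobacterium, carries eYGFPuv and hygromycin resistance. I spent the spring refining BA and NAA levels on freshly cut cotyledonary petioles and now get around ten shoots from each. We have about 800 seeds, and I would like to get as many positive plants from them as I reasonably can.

Expect Agrobacterium to take away something like half of those ten shoots. I would make two changes to protect your yield, and the first comes before you cut anything.

**Sow sterilised seed on medium with 50 µM tenoxicam.** This compound damps plant defences, and seedlings raised on it can produce roughly a third more shoots after infection, or slightly better. Use it only for germination. Putting it in the co-cultivation or shoot plates does not help, possibly because defences must already be low when the bacteria arrive.

**Repeat your NAA series with inoculated petioles.** Infected tissue tends to need more auxin than your spring material did. Keep BA unchanged, run your present NAA level beside several higher ones, and take the best forward.

For each batch, cut off the cotyledons and give the petioles a dip of about two seconds in a suspension at OD600 0.2. Keep them dark at 23 °C for three days. Then plate them in groups of about ten on medium with BA, the revised NAA, silver nitrate and an antibiotic to clear Agrobacterium, at 25 °C under a 14-hour day. These settings are workable, though they may not be ideal.

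Leave out hygromycin, since it would depress regeneration further and you can find positives with a 365 nm lamp. Score at 25–30 days, then root and genotype the fluorescent shoots. Note which petiole each came from, because two from the same one may be a single event.

Support for the pretreatment is still narrow, and extra shoots do not guarantee extra independent lines. Start with three replicates of 50 explants each from treated and solvent-only seedlings, plus undipped explants to reveal what infection costs your line. Work out both total shoots per explant and fluorescent shoots per explant before committing the remaining seed.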